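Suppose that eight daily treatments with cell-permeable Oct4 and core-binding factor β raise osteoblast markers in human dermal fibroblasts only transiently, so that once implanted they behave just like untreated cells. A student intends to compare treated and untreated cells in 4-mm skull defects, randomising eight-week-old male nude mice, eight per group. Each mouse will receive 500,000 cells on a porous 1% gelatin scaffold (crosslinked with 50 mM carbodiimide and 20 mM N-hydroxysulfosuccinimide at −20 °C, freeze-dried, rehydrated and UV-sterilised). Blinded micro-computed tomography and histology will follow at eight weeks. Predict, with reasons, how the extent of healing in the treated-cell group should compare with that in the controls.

Your comparison depends on what the cells do after implantation. If the treated cells then behave just like untreated ones, both groups effectively receive 500,000 dermal fibroblasts on the same scaffold. Building bone takes weeks of sustained matrix deposition and mineralisation, which an earlier rise in markers will not supply. A brief burst of signals could in principle recruit host bone-forming cells, but that would itself be a difference after implantation, which your premise excludes.

The gelatin could support some repair by giving cells from the dura, periosteum and defect edges a surface to migrate along. However, crosslinked gelatin without mineral or growth factors has little ability to induce bone, and its contribution is shared by both groups. It would obscure a real treatment effect only if it nearly closed the defects by itself. That is unlikely across 4 mm in eight weeks, even in fairly young mice. You would need a scaffold-only group to attribute any repair to the fibroblasts, but not to compare treated with untreated cells.

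You should expect similarly poor healing in both groups, with no systematic advantage from treatment. Micro-computed tomography should show comparable, small amounts of new bone, mainly at the rim and perhaps in scattered islands, without complete bridging. Histology should show mostly fibrous tissue and possibly residual scaffold in the centre, with the little new bone being largely of host origin.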